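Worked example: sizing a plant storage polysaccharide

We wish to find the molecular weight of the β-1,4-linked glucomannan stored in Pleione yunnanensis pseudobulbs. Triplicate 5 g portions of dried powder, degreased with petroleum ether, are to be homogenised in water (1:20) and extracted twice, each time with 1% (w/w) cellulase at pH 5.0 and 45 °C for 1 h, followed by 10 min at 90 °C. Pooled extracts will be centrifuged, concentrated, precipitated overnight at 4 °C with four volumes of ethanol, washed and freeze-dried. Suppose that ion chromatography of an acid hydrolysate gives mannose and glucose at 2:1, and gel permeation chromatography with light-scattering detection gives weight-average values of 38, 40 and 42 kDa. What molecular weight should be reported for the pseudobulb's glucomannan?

Cellulase contains endoglucanases that cut internal β-1,4 bonds next to glucose residues, and commercial preparations often contain mannanase too. This glucomannan is about one-third glucose and so is itself a substrate. It receives two hours of digestion under near-optimal conditions, and just a few cuts per chain would lower its molecular weight severalfold. Ethanol still precipitates large fragments, while agreement among triplicates shows only that the treatment is reproducible.

No native molecular weight can therefore be reported. The mean, 40 ± 2 kDa, describes the enzyme-treated extract, and the original chains were probably much longer. To size them, inactivate the plant's own enzymes with hot ethanol, extract in water without cellulase, and repeat the chromatography.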